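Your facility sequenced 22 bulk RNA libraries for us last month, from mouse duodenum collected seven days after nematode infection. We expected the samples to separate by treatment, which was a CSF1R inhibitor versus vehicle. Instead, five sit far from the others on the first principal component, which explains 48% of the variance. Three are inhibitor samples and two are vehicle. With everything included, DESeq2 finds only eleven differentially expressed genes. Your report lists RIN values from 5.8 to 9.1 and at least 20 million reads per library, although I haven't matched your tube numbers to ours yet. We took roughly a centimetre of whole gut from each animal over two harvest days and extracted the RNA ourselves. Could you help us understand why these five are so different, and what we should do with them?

Our first suspicion is RNA degradation, possibly tied to one harvest day. Duodenum is rich in RNases, and RINs from 5.8 to 9.1 can easily dominate a PCA. Please match the tube numbers first, then colour the plot by RIN, harvest day and extraction batch. We can check gene body coverage, mapping and duplication. Low RINs in those five, with 3′ bias if the libraries were poly(A) selected, would largely settle it. If they follow harvest day or extraction regardless of RIN, it is a batch effect.

The next possibility is that the pieces contained different tissue, which the genes driving PC1 should reveal. Prss2, Cpa1 and Pnlip indicate attached pancreas, which also degrades RNA. Cd19, Ms4a1 and Cr2 suggest a Peyer's patch, while Muc6 and Tff2 suggest Brunner's glands from cutting nearer the pylorus. Arg1, Chil3 and Retnla would point to differing numbers of worm lesions, although your inhibitor could affect these too.

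Please don't remove the five on PCA position alone. If quality or day explains them, use a DESeq2 design containing harvest day, centred RIN and treatment, provided both treatments were collected on both days. For tissue differences, try one or two factors from RUVSeq or sva. Exclude samples only for demonstrable technical failure or wrong tissue, applying the same rule to all 22, and report results both ways. Resequencing the same libraries won't help, but re-extracting spare tissue may. For degraded RNA, ribosomal depletion is the fallback, applied to the whole set.

Also check Csf1r, Adgre1 and C1qa, which should fall if macrophages were depleted. If they do, a short gene list may be real, since macrophages contribute little of whole gut RNA. If not, check drug exposure.

Next time, cut at a fixed distance from the pylorus, trim off pancreas, flush cold and freeze immediately. Send us your sample sheet and we can do the matching with you.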